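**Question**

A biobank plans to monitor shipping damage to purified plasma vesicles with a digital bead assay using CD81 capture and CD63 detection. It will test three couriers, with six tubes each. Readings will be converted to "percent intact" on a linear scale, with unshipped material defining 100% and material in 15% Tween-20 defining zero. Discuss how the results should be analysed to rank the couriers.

**Model answer**

The scale infers the condition of a whole object from the detection of two of its parts. Small features frequently endure after the larger structure fails, so damage need not reduce a signal. In RNA imaging, for example, bound probes and their amplifiers still give countable spots after an alkaline bleach that probably degrades unprobed RNA.

Here, any membrane fragment retaining both proteins is counted. The supposed zero will therefore be too high. If it exceeds the unshipped reading, the scale reverses, and tubes that lose signal score above 100% intact.

That is a real prospect, since 15% Tween-20 can nearly triple this signal, probably by increasing the number of double-positive fragments. Extended sonication is the better-supported negative, although the evidence for both effects is narrow. The biobank should sonicate cooled, detergent-free aliquots for 0, 5, 10, 20 and 30 minutes, expecting a floor near the blank at about 20, and use that as its disrupted control. It should report (shipped − blank)/(unshipped − blank) as relative signal, drop the label "percent intact", and treat a rise as well as a fall as possible damage.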